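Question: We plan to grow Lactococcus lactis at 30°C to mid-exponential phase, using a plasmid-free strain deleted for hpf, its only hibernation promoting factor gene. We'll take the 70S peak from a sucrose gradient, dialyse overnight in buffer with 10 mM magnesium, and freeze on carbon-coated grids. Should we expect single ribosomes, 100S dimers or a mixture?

Best answer: There is a night between your purification and your pictures, and a sample can become something else in that time if its reactive ingredients remain together. RNA fragments during slow, warm digestion of worms, for example, probably because their nucleases are still working.

The ribosome version needs long-form HPF. In wild-type L. lactis, a dialysed 70S fraction can show many real dimers, probably because ribosomes carrying an HPF dimer recruit vacant partners after the gradient. That fraction therefore can't be presumed dimer-free.

Your strain makes no HPF, however, so waiting cannot supply the link. Expect single ribosomes, with some touching by chance in assorted orientations. Dialyse overnight as planned, pick individual particles in the usual way, and treat the fraction as a monomer preparation.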